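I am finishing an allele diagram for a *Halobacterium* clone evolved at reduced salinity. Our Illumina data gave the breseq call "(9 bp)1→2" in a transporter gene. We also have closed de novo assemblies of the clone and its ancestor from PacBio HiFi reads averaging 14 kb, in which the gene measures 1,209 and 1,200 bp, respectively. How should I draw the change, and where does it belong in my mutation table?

Drawing a mobile element here would add DNA that your clone does not have. That interpretation deserves consideration when short reads are the only evidence in an organism with active insertion sequences, since breseq may report an inserted element solely as its duplicated target. Your long reads cover the entire gene and its surroundings, however, and the assembled alleles differ by exactly nine bases. There is no room for an element, so the ordinary reading is right.

Enter the mutation once, under small insertions, as a 9 bp tandem duplication. Draw the ancestral gene at 1,200 bp and the evolved gene at 1,209 bp. The difference will be almost invisible at that scale, so add an inset showing one box in the ancestor and two adjoining boxes in the clone.

Translate the assembled allele to annotate the protein change. The reading frame is preserved, although that alone does not show whether the transporter still works. Cite the assemblies in the legend. You need no further PCR to establish this structure.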